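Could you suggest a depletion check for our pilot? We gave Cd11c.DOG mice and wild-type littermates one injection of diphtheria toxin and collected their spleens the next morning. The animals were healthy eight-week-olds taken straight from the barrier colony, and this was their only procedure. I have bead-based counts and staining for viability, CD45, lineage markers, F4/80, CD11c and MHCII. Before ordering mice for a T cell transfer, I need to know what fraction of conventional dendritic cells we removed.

Use the total MHCII+CD11c+ count and compare it between genotypes. Gate live CD45+ singlets, remove lineage-positive cells and F4/80-high macrophages, and draw the CD11c-high MHCII+ gate on the littermates. Apply it to every sample and convert events to cells per spleen with your beads. The fraction removed is 1 − (mean Cd11c.DOG count / mean wild-type count). Show the individual animals too, so that a missed injection stands out.

That total can mislead when toxin is given for several days during ongoing inflammation. In allergic lung, CD64+ inflammatory dendritic cells can accumulate enough to cancel the loss of conventional ones, and success has to be judged subset by subset. Your mice were healthy, unchallenged and sampled a day after one dose, so there was no ongoing inflammatory influx to refill the gate.

You can therefore read the result at face value. A large fall means the treatment worked. If the count barely moves, check the genotypes, toxin stock and injections before ordering more animals.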